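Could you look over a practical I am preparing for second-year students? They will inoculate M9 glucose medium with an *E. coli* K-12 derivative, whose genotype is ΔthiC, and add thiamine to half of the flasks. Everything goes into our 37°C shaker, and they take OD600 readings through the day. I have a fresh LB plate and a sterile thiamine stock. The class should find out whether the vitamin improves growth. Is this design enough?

Yes, keep the shaker at 37°C. I would ask for more temperatures if your cells could make thiamine, because a supplement's benefit to a self-sufficient strain can disappear at its optimum. Biotin can behave that way in *Staphylococcus aureus*, helping at 30°C but not at 37°C, although labs disagree and you would have to test any such strain yourself. Your thiC deletion blocks thiamine synthesis, so these cells need the vitamin even at their best temperature.

1. Prepare thiamine-free M9 in well-rinsed glassware, and supplement half of it.
2. Wash the starter cells and dilute them heavily, since very little thiamine can sustain several divisions.
3. Set up replicate flasks and a blank. Rehearse once to find an inoculation time that puts exponential growth within class hours.
4. Have students plot ln(blank-corrected OD) against time, fit the straight portion and calculate doubling time as ln2/slope.

Only supplemented flasks should keep growing, and the class can read that directly as a benefit. If the others grow too, look for carried-over thiamine or contamination.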